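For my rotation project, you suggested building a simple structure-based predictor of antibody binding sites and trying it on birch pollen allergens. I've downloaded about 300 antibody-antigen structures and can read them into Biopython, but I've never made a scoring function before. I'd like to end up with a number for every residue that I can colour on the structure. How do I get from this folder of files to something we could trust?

Start with a score combining exposure and amino acid preference, and test it on antigens it has never seen.

1. Keep protein antigens at about 3.5 Å or better, and cluster them at 30% identity with MMseqs2. Set aside Bet v 1 and its relatives for the final test.

2. Label residues with a heavy atom within 4 Å of the antibody, using NeighborSearch. Merge epitopes for repeated antigens, and view a few to catch numbering mistakes.

3. Remove antibodies and waters, run ShrakeRupley, and divide by each amino acid's maximum area. Call anything above 10% surface.

4. For each amino acid, take the log of its frequency in epitopes divided by its frequency among all other residues, adding one to every count. Include buried residues, because surface versus core composition helps when scoring every residue, and accessibility doesn't fully replace it.

5. Sum those values over all neighbours, weighting closer ones more and tuning the radius from 10 to 28 Å on training data. Average accessibility over surface neighbours within 10 Å, standardise both, and add them.

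6. Cross-validate in five folds, keeping clusters together and rebuilding the table each time. Calculate AUC per antigen on all residues and then on surface residues, where 0.5 is chance and 0.6 to 0.7 is realistic. For that second test, try a surface-only table too, since either could win.

7. Write scores into the B-factor column and colour with "spectrum b" in PyMOL.

I'd trust it for suggesting patches to mutate if it beats accessibility alone and highlights known Bet v 1 epitopes. DiscoTope 3.0 makes a good comparison, and a fallback if yours doesn't.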